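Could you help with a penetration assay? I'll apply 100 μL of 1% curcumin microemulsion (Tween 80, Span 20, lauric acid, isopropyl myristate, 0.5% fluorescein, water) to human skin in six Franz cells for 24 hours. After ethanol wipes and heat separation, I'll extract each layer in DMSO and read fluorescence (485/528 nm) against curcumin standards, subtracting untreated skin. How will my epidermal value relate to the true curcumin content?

Your epidermal value will overestimate the true curcumin content, probably by a large factor, because the formulation contains fluorescein and 485/528 nm is a standard fluorescein setting.

The surfactants and oils should add little fluorescence at these wavelengths, but the dye is another matter. Each dose contains about 0.5 mg of fluorescein alongside 1 mg of curcumin. Curcumin absorbs best at roughly 425 to 435 nm, is poorly excited at 485 nm, and is a weak emitter. Fluorescein's brightness in DMSO depends on water content and ionisation, but its anionic forms are so much brighter at your settings that even a small amount could match or swamp the curcumin signal.

Some will certainly be in the sample. Over 24 hours, with penetration enhancers present, fluorescein will enter the stratum corneum and follicles. Ethanol wipes only clean the surface, and DMSO will extract both compounds. Untreated skin contains no fluorescein, so subtracting it removes only the tissue background, and your standard curve will convert the dye's signal into apparent curcumin. You could get a convincing value even if almost no curcumin had penetrated. Nor can you correct it using the 2:1 ratio in the formulation, because the two compounds partition into skin differently.

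The simplest fix is to leave fluorescein out of the formulation used for quantification, and read curcumin at about 430 nm excitation and 530 nm emission. Use skin treated with curcumin-free microemulsion as the blank, prepare standards in skin extract, and check recovery with spiked tissue. If you need the fluorescein for imaging, use separate cells for that, or measure curcumin by HPLC with detection near 425 nm, which separates the two. To see how large the interference is, run one cell with fluorescein but no curcumin through your current protocol.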